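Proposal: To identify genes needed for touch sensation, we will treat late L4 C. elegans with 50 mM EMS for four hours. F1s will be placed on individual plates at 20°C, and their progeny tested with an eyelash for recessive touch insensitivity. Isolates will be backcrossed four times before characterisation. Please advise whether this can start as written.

Review: Background mutations are the standard objection, and the backcrosses answer it. I also considered the lateness of the exposure. Because DNA damage can take several divisions to turn into mutation, treating nearly mature parents probably produces some offspring that are mutant in body but not in germline. This misleads a screen when the F1 is itself chosen by phenotype, which is why dominant F1 screens do better with parents treated at about L2.

Here, nothing is chosen until the F2. Any homozygote in that generation has received its mutation through the F1's sperm and eggs, so transmission has already occurred by the time it is picked. A change confined to an F1's body never becomes a candidate.

Late L4 is thus the appropriate stage. Start as written, treating the L4s, letting the singled F1s self, and picking insensitive animals from their broods.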